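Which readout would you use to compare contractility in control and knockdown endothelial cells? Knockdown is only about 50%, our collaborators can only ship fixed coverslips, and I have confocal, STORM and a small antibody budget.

I'd stain for phospho-myosin light chain 2 (Ser19) with phalloidin and use the confocal. It's a standard proxy for contractility in fixed cells and needs only one primary antibody. STORM would give you too few cells to detect a modest shift.

Ask your collaborators for matched confluence and coating, and 15 minutes in warm 4% paraformaldehyde without a cold wash first. Request at least three independent experiments, with spare controls treated with Y-27632 (10 µM, 30 minutes) and thrombin (1 U/mL, 5 minutes) to establish the range. Thrombin-treated knockdown cells are useful too, since some defects only appear on stimulation.

Permeabilise in 0.1% Triton, block in BSA and start at 1:100, inverting coverslips onto 30 µL drops to save antibody. Stain everything together and image with fixed settings. Measure background-subtracted mean intensity in summed stacks from 50 to 100 cells per condition, using experiments as your replicates.

A 50% knockdown may be a mixture of depleted and unaffected cells, so co-stain the target if you have a working antibody and plot the two signals cell by cell.

If the phospho stain is weak, try the Thr18/Ser19 antibody or measure focal adhesion size with vinculin. For confluent monolayers, vinculin at junctions is the better second readout because it reflects tension between cells.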